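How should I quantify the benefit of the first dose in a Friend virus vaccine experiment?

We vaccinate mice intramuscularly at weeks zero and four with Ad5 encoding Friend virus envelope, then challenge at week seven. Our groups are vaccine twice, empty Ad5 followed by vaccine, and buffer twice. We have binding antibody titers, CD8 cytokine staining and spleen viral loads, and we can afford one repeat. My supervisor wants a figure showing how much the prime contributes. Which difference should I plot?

Your only single-dose mice had already seen Ad5 when they were vaccinated. Such exposure usually reduces or abolishes antibody and CD8 responses to an Ad5-encoded antigen, inflating the prime's apparent benefit. Friend virus is also an unexplained exception: binding antibodies can rise even when CD8 priming is lost, so your antibody comparison could err either way.

1. Most importantly, add a buffer-first vaccine group to the repeat. Run vaccine/vaccine (A), buffer/vaccine (B), empty Ad5/vaccine (C) and buffer/buffer (D), matching dose, route and timing. D is your challenge baseline.

2. Using mean log titers, plot A − B as the prime's total benefit. It splits into the vector effect, C − B, and the antigen-specific effect, A − C.

3. Estimate C − B separately for antibodies, T cells and viral load, with confidence intervals and two-sided tests. If A resembles C and both beat B, vector exposure may explain much of the benefit. Higher titers need not mean better protection, which has been shown after prior Ad5 only with a vector displaying antigen on its capsid.

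4. Confirm exposure by measuring anti-Ad5 antibodies, and inspect detection limits. Undetectable virus in both A and C cannot establish equivalence.

5. Reconsider the CD8 assay. Friend virus envelope has no known CD8 epitope, so even peptide pools may show nothing. If you add a separate CD8 immunogen, give it three weeks before envelope, and verify its response against mice receiving it alone. Envelope vectors can suppress CD8 responses to antigens given simultaneously, even in the other leg, or up to fifteen weeks later.

Evidence for the Friend virus exception is thin and confined to one mouse strain, and similar schedules give opposite results in different labs. Expect suppression, let your own C − B settle the direction, and do not extrapolate to other vectors or people.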